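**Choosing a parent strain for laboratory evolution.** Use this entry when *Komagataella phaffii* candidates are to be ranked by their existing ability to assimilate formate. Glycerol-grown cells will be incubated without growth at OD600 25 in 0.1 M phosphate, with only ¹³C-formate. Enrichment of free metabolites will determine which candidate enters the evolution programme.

These cells are resting on formate alone. Their free metabolites gain label and then lose it despite refeeding, so day-three values shortchange candidates.

1. Supply 30 mM sodium ¹³C-formate, with unlabelled controls to define background.
2. Measure and replace consumed formate to maintain supply. Hours 7, 17 and 22 are one workable choice.
3. Harvest at 24 hours, when labelling exceeds that at 72.
4. Judge any later samples by serine, glycine and aspartate, because methionine's persistent label disguises losses.
5. Choose the parent from replicated 24-hour values.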